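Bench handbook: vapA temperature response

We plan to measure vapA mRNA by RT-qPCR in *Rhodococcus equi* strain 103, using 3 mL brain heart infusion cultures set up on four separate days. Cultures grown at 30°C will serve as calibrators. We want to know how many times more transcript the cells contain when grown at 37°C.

A 30°C vapA reading depends on the culture tube, with strongly inducing polypropylene giving about 70 times more mRNA than glass.

1. Grow the starter overnight in glass at 30°C and pH 7, so it begins uninduced.
2. Dilute to OD600 0.1 in glass tubes and shake at 200 rpm for 18 hours at each temperature. Glass preserves the roughly 200-fold difference.
3. Compare any plastic lot with glass at 30°C before substituting it, because only some are suitable.
4. Write "glass" on the worksheet, so the next person uses it too.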